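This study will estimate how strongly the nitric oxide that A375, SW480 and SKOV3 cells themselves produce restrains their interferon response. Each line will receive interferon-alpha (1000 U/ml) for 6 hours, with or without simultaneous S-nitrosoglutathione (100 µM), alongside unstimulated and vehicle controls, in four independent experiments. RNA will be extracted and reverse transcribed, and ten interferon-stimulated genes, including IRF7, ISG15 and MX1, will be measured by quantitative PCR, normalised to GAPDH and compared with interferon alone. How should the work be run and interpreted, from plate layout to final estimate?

Let's put the two sources of nitric oxide side by side. We are adding 100 µM S-nitrosoglutathione, or 100 nmol in a millilitre. If a well of tumour cells accumulates roughly a micromolar of nitrite in a day, it makes about 0.25 nmol in six hours. Even 10% donor breakdown would supply about forty times that. The donor also transfers nitroso groups directly to thiols and alters glutathione chemistry, potentially affecting signalling and our reference gene, GAPDH. Vehicle controls cannot separate these effects.

The larger problem is that the cells' own nitric oxide is present in both arms. A line making none could be strongly suppressed by the donor, while a line already maximally restrained could show no further change. Lowering the dose would not fix this. We have to remove endogenous production.

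So we plate each line at matched density, with interferon present or absent, crossed with vehicle or a synthase inhibitor such as L-NMMA. Medium contains roughly 0.4 to 1 mM arginine, which competes with the inhibitor, so we titrate it in reduced-arginine medium used for every arm. We pretreat overnight to let existing modifications decay, verify lower production with a sensitive nitrite and nitrate assay, and confirm by knocking down the expressed synthase. We distribute treatments across plate positions, use two validated reference genes, and add a lower interferon dose, since 1000 U/ml may saturate induction.

The original design can tell us only how added donor changes the response. For endogenous restraint, we calculate interferon induction against each arm's own unstimulated control, then report one minus the ratio of induction with synthase active to induction with it blocked. A doubling after blockade means 50% restraint. We average log ratios across the four experiments for each gene and line, check whether basal expression shifted, and keep the donor as an optional add-back.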